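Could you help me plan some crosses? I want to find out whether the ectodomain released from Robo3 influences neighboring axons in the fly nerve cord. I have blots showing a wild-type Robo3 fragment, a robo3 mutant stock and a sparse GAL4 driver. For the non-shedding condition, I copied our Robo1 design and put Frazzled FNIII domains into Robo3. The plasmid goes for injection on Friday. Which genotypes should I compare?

Postpone the injection, because your comparison needs a receptor that releases less ectodomain and otherwise behaves normally. In culture, that swap leaves Robo3 cleavage intact while abolishing detectable association with RPTP69d, which promotes its surface presentation. You could mistake a delivery defect for an ectodomain effect. Its behavior in flies is unestablished, but you can check both properties with your plasmid now.

First, purify the wild-type fragment and identify its new terminus by mass spectrometry. Build a few small edits around that position, sparing the native FNIII domains if you can.

Next, compare them with wild type at similar expression. Look for less ectodomain in the medium and a clear drop in cytoplasmic fragment divided by the sum of fragment and intact receptor. Give equal weight to retained Slit and RPTP69d co-immunoprecipitation, using your chimera as the RPTP69d negative control. Confirm that RPTP69d still boosts surface-to-total receptor normally, especially for edits near the membrane.

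If an edit passes, compare it with wild-type rescue and no transgene in robo3 mutants, and verify reduced cleavage in nerve cords.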